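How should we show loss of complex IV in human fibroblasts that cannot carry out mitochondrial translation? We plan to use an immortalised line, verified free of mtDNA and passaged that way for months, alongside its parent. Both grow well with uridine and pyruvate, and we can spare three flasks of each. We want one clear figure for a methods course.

Best answer: Most people would worry about getting enough material from cells that cannot respire, but yours grow well in their supplemented medium.

The usual choice is an OXPHOS antibody cocktail, which lets one component, MT-CO2, speak for the whole of complex IV. Such shortcuts overrate function when the component persists while the machine fails. That can happen in fibroblasts with faulty mitoribosomes, where MT-CO2 sometimes looks normal despite low enzyme activity, perhaps because residual translation maintains it.

For that to happen, though, the cells need a source of MT-CO2. Its gene is on mtDNA, which your line lacks, and months of division will have diluted away any old protein. Band and enzyme must both be absent.

So run the ordinary cocktail on equal amounts of protein from both lines, with a total protein stain for loading. Expect MT-CO2 in the parent only, and present its absence as loss of complex IV.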